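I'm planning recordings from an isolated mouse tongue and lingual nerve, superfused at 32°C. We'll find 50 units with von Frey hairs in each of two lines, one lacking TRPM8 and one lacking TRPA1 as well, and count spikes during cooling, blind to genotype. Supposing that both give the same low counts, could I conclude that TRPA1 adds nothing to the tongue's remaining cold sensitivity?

Your conclusion would cover every kind of fiber, while your evidence would cover only those frequent enough to turn up in 50 tries. Two populations can match in their common members and differ sharply in a rare one. Finding none among n leaves room for a share of about 3/n, here 6%.

If TRPA1 matters mainly in a few powerful cold fibers, you could miss them, underrate the single knockout and wrongly dismiss the channel. In skin, mechanical searching can overlook such fibers even though they respond to pressure, probably owing to their rarity. Whether the tongue has them needs testing.

Limit your claim to common fibers until you have also searched both lines with cold. Hold the tongue at 33–35°C, as 32°C may mask thresholds near that value, and pass ice close to the surface without contact. Screen at least 100 filaments per line, recording the negatives, and give each isolated unit a controlled ramp after rewarming. Reserve the von Frey sample for prevalence. If strong responders appear only in the single knockout, test them with a TRPA1 antagonist before crediting the channel.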